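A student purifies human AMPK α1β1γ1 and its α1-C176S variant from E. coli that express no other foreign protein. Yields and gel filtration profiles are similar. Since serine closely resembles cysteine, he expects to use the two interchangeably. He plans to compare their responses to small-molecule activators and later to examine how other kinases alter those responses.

**Question 1. Will the untreated proteins respond equally to A-769662 alone?**

They probably will not. Wild-type autophosphorylates β1-Ser108 during expression, reaching a bit more than half occupancy, and this stabilises the drug site between the kinase domain and β subunit. C176S has no detectable phosphate there. It should respond weakly even when properly folded, so identical handling does not make the comparison fair. Support for this is thin and does not extend to other isoforms or substitutions, so he should measure his own preparations.

**Question 2. How can he show that the variant works and compare it fairly?**

He first verifies that the altered residue comes two places after conventional Thr172. He then blots equal loads for total α1, total β1 and both phosphosites, using CaMKK2-treated wild-type as the positive control. Totals should agree, pThr172 should be missing from both untreated proteins, and pSer108 should be missing from the variant only. Synergistic activation by AMP with A-769662 then demonstrates function.

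Most importantly, he matches their states, either by dephosphorylating both or by giving both CaMKK2 and MgATP until Thr172 and Ser108 phosphorylation reach a plateau. Mass spectrometry is the best confirmation, as the mutation might change pThr172 antibody binding. After CaMKK2, each activator should work on the variant by itself.

**Question 3. How can the difference help his later work?**

C176S supplies activatable AMPK with an empty Ser108 site and needs no phosphatase. Kinase-dead D141A also has an empty site but gives no activity readout. He can incubate C176S with ULK1 and MgATP, starting with 30 minutes, and confirm that Ser108 gains phosphate while Thr172 does not. He then looks for stronger activation by 20 μM A-769662 or 10 mM salicylate than in a sample lacking ULK1. An S108A control is needed because ULK1 modifies other AMPK sites as well.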